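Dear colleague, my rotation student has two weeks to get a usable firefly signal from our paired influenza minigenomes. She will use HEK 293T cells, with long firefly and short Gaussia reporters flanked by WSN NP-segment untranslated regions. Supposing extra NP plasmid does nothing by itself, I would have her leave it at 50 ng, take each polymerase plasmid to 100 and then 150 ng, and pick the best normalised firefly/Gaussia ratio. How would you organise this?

Both signals come from polymerase copying NP-coated templates, and the short template suppresses the long one. In these cells NP alone changes neither signal, yet it is needed when polymerase goes up. Polymerase alone lowers raw expression, especially firefly, while making the ratio look more balanced. Raising both increases firefly.

Have her take PB1, PB2, PA and NP together through 50, 100 and 150 ng each, with pUC18 equalising total DNA. She should read single and paired reporters at 24 hours, then keep the dose that raises raw firefly most in the paired wells.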